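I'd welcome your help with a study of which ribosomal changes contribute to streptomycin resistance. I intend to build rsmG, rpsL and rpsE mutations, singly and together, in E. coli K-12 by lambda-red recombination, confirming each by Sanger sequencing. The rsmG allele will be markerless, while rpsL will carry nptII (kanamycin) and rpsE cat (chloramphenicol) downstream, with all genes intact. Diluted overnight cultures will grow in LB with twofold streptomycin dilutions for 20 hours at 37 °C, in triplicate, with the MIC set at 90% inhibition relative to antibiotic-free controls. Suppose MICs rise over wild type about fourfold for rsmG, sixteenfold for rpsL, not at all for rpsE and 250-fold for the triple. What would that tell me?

Marker-linked recombineering works most cleanly when the marker is irrelevant to the drug tested and the insertion leaves neighbouring genes undisturbed. E. coli K-12 is the method's usual host, so the question is whether these markers and loci meet those conditions.

Cross-resistance is a reasonable thought because NptII modifies aminoglycosides. However, its substrates include kanamycin and neomycin, and it does not inactivate the structurally distinct streptomycin. Neither does Cat.

Altered neighbouring expression is more plausible, since rpsL precedes rpsG and fusA, while rpsE lies within the spc operon. Insertions could affect growth and perhaps shift an MIC by a dilution. They are unlikely to produce sixteenfold or 250-fold resistance, particularly with all genes intact and each strain compared with its own drug-free growth. The unchanged rpsE strain argues against a large cat effect, and the rsmG strain has no cassette. Cassette-only strains would check any small contribution.

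The results would therefore show that rsmG confers low-level resistance, this rpsL allele confers more, and this rpsE allele has no detectable effect alone. That fits loss of 16S rRNA methylation and alteration of S12 near the streptomycin site. Multiplying the single effects predicts about 64-fold, so 250-fold suggests roughly fourfold synergy, although that is only two dilution steps and the uncertainties of the individual MICs compound. The double mutants identify its source: if rsmG rpsL matches the triple, rpsE is dispensable, whereas a reproducibly lower MIC would indicate that the marked rpsE allele contributes in combination.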